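## Dominant-negative βTrCP can miss a real requirement

F-box-deleted, dominant-negative βTrCP can give no rescue of a βTrCP-dependent target, even while it rescues your positive control. In 293FT cells, it restores surface CD4 removed by HIV-1 Vpu, yet leaves intact Vpu's inhibition of infectivity with an envelope protein carrying a gibbon ape leukemia virus tail. Knocking out both βTrCP paralogs nearly abolishes that inhibition, and restoring βTrCP2 brings it back.

Excluding βTrCP because rescue failed can send you searching other F-box proteins after discarding the right one. Be especially alert when dominant-negative Cullin1 rescues and dominant-negative βTrCP does not. Do not count on changing the dose to settle the question.

The cause is unknown. The construct's side effects may distort the assay, or it may block proteasomal degradation while allowing routing to lysosomes. Alternatively, it may inhibit βTrCP only partly, enough to rescue one readout but not another.

## Check for an SCF ligase

Repeat your assay with MLN4924 (1 μM for 24 hours) and, separately, dominant-negative Cullin1 (100 ng per 35 mm dish) alongside dominant-negative βTrCP. Run each with and without the adaptor that recruits the ligase, including vehicle or empty-vector controls and a known dependent target. MLN4924 and dominant-negative Cullin1 both reveal the missed dependence, although MLN4924 inhibits all cullin ligases and neither identifies the F-box protein.

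## Knock out both paralogs and add each back

1. Knock out βTrCP1 and βTrCP2 together, and sequence every allele. Complete βTrCP2 loss may be hard to obtain, so a small remaining effect could reflect either residual βTrCP2 or βTrCP-independent activity.

2. Confirm by add-back. Restore each paralog separately, since they may not be interchangeable. They are redundant for NF-κB substrates, but Vpu relies mainly on βTrCP2 to degrade CD4 and tetherin, so for Vpu restore at least βTrCP2.

3. As a supporting test, compare the wild-type adaptor with its ligase-binding mutant in parental, knockout and add-back cells. Expect their difference to vanish in the knockout only if the mutation affects nothing else relevant. For Vpu's serine mutant it largely vanishes, but that mutant can also lose AP-1/AP-2 binding, so a persisting gap need not mean incomplete knockout or another ligase.

## When to drop βTrCP

This false negative is known with Vpu, where the construct also sometimes misses βTrCP-dependent tetherin degradation. Elsewhere its frequency is uncertain, so run the check before trusting a failed rescue.

If neither MLN4924 nor dominant-negative Cullin1 rescues your target while both rescue the known one, give SCF ligases lower priority. Otherwise, keep βTrCP as a candidate and make the double knockout. Call βTrCP required if the adaptor's effect largely disappears there and returns with add-back.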